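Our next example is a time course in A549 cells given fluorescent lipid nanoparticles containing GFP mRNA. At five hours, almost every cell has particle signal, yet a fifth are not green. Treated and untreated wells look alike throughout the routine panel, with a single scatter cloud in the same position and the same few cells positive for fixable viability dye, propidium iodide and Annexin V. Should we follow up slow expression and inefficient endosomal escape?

Yes, we should. That interpretation gets you into trouble when the particles create damaged cells with low forward scatter, which hold plenty of label, barely express, and can slip past an amine-reactive viability dye. You would recognise them by tracing the nonexpressers back to the scatter plot and checking propidium iodide and Annexin V. But look at our panel. Treatment left scatter unchanged, and all three stains agree. So keep the ordinary live gate, report that fifth as viable cells without detectable expression, and go on to test timing and escape.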